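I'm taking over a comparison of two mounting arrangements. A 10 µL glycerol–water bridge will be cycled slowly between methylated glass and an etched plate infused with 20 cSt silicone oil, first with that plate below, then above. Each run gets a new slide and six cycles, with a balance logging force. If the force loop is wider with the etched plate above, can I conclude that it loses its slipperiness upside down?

I'd be assigning a signal from two surfaces to just one, when material can pass between them. Lubricant that leaves its reservoir matters at its destination too. Without a texture to hold it as a film, it may sit in a bead along the contact line, and that probably adds pinning.

Here the destination is my glass. Mounting the infused plate above does increase force hysteresis in this system, probably because gravity helps the oil across. I could end up rejecting a perfectly slippery plate for resistance that arises opposite it. New slides won't prevent this, since the bridge itself delivers the oil.

So the wider loop wouldn't justify that conclusion. Oil reaching methylated glass roughly doubles its angle range, from about 14° to 30°, and replaces the plateaus with a continuous slope. The infused end goes on doing nearly all the sliding.

I need to film both ends in both orientations. Over a 0.5 mm stroke, a healthy infused plate should stay near 98–100° while its contact radius changes by about 0.5 mm. The glass radius should change by under 0.1 mm while its angle swings. I'll use dyed oil to confirm transfer, and compare sessile-drop volume cycles on glass before and after oil arrives. I'll blame the etched plate only if its own contact line starts sticking.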